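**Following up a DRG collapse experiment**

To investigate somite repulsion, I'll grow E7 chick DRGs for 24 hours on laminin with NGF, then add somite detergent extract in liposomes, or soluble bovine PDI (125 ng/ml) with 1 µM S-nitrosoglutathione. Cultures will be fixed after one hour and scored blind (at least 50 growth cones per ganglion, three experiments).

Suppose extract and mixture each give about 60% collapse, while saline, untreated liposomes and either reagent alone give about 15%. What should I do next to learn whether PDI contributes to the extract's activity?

Your controls show that PDI with S-nitrosoglutathione can cause collapse, but an unrelated repellent in the extract could also give 60%. You therefore need to remove PDI activity from the extract itself.

Soluble and liposomal PDI might differ in potency, which would matter if you inferred the extract's PDI content from the matching percentages. It won't affect a comparison of treated and mock-treated extract in identical liposomes. A more relevant concern is that an inhibitor added to the cultures could act on the neurons, so treating the extract beforehand is cleaner.

I would immunodeplete PDI with an antibody that recognises the chick protein, confirm removal by blot, and then prepare liposomes. Compare this with control-IgG-depleted extract and depleted extract with purified PDI restored to its original level, using a dose below the collapse plateau. Keep any nitric oxide donor the same across these groups. As an independent check, pretreat extract with the irreversible inhibitor PACMA 31 and remove free drug, confirming inhibition with your defined mixture. A fall from about 60% towards 15%, reversed by add-back, would show that PDI contributes, while a partial fall despite thorough depletion would suggest additional repellents.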